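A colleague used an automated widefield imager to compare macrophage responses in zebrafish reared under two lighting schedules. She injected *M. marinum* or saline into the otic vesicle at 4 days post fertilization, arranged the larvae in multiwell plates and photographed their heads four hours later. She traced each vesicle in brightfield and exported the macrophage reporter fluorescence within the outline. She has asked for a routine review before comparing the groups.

The outlines need enlarging. The vesicle wall is a suitable boundary in three-day larvae, but a day later macrophages tend to accumulate outside it. Omitting their fluorescence could conceal a difference between schedules.

She should profile the signal outward from the wall in infected and saline controls, and fix an outer border where the profiles join. She should then sum interior and surrounding fluorescence and subtract each schedule's saline mean. Because this advice rests on qualitative observations, she should film several larvae to verify the border. Keeping her original outlines would mean injecting at three days instead.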